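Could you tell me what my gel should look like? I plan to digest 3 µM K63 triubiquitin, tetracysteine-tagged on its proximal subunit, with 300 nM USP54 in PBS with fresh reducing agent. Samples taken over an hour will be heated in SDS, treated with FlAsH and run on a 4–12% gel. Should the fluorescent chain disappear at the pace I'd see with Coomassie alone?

Oxidation of the catalytic cysteine is the usual concern, but your fresh reductant covers that.

I also looked at the dye, because a reactive reporter that shares a tube with an enzyme can change the rate being measured. FlAsH does impair USP54, possibly by binding its thiols, so chains labeled beforehand can understate cleavage. For that to happen, though, the dye has to meet the enzyme while it is still working. Yours arrives after heat and SDS have ended the reaction, when the amount of each product is already fixed.

Expect the fluorescent triubiquitin band to fade at about the pace Coomassie would show for the same tagged chains. Run the time course as you've planned it.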